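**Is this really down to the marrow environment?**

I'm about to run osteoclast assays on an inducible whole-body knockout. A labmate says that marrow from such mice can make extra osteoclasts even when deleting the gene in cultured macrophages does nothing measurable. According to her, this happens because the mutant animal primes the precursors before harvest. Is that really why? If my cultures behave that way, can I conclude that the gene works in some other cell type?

The mismatch does occur, but priming is only one possible explanation. A gene might instead act inside earlier progenitors, at a stage that deletion in macrophages comes too late to test. You therefore couldn't conclude that another cell type is responsible.

Delete both in mice and in macrophages from tamoxifen-naive animals, confirming loss and treating Cre-negative controls identically. An increase both ways supports an intrinsic role. If only the mouse deletion gives one, write "no detectable role from macrophages onward," and try mixed marrow chimeras or an early-acting, lineage-restricted Cre next.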